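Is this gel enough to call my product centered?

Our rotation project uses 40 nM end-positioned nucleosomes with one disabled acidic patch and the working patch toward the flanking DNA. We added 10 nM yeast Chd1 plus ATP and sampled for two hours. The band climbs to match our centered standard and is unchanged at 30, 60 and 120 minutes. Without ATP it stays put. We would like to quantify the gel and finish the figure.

Yes, go ahead. A centered band can be a long-lived intermediate when a limiting amount of an ISWI remodeler, such as ACF, drives an asymmetric nucleosome toward its intact patch and eventually to the far end. Your enzyme is Chd1, which centers these nucleosomes, so that reason for sampling over several days does not apply. Measure the centered band as a fraction of total lane signal, plot it against time, and show the standard and no-ATP control. Report the plateau as centering.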